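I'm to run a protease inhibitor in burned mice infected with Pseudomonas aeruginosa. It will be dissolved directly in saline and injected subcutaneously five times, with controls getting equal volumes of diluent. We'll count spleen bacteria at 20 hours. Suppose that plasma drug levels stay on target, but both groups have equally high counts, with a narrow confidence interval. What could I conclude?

I'd first wonder about underdosing, but the plasma levels would show that we reached the intended exposure.

Then there's the injected baseline: a comparator with activity of its own can swallow a real difference. In fly larvae, the inactive toxin used as a control for neuronal silencing can itself weaken odour attraction, possibly through toxicity. In our model, 5% DMSO/40% PEG400 can lower counts and inflammation from a distant site, masking benefits despite matched controls.

That requires an active ingredient in the carrier, though, and mine is just saline, the very reference against which vehicles are judged. I'll keep the two groups and read the result at face value: this regimen doesn't appreciably reduce spleen burden at 20 hours. I'll report the interval to show how large a benefit is excluded.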